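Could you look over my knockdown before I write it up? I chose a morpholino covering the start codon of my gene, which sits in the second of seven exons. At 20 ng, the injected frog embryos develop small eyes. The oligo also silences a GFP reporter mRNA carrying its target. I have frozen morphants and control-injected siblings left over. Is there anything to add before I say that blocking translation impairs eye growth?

That sentence could name the wrong mechanism. A morpholino inside an internal exon can cause skipping even when it covers the start codon, and your intronless reporter cannot reveal this.

First confirm the target's genomic position. A target crossing an exon junction can instead cause intron retention with only about 12 consecutive bases paired, although evidence for that is sparse.

The key experiment is RT-PCR on your 20 ng embryos and their siblings, with primers in exons 1 and 3. Skipping shortens the product by the length of exon 2. Also amplify across each adjacent intron, adding intronic primers for long ones, because retention adds the intron's length. Believe a larger band only if it survives DNase, requires reverse transcriptase and is enriched in morphants. Sequence abnormal products, looking for a lost start codon or premature stops.

Quantify normal message against a reference transcript, since abnormal RNA may decay. You may find no splicing change. Either way, reproduce the small eyes with a non-overlapping morpholino and check splicing of close paralogues before submitting.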